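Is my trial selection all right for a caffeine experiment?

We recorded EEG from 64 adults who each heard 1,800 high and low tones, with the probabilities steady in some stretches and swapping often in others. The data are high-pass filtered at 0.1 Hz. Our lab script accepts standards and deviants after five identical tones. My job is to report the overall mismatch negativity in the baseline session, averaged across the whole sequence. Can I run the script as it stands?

Yes, keep the five-tone requirement and run the script. It suits the quantity you are reporting.

1. Mark a tone as a deviant if it changes pitch after at least five identical tones.
2. Take the sixth tone of each run as a standard, so that both types have the same minimum history.
3. Cut epochs, correct the baseline and reject artefacts as you normally would.
4. Count the surviving trials for each person. A sequence like yours typically offers a hundred or so of each type before rejection, but check your own files.
5. Average each type over the whole session and subtract standard from deviant.
6. Measure the difference at your prespecified electrodes and latencies, test it against zero across participants, and report the amplitude with its confidence interval.

This selection does cause trouble when the question is whether the mismatch differs between stable and volatile stretches. The trials are then split into four cells of perhaps 50 to 60 each. Halving the counts and combining four averages instead of two roughly doubles the measurement error, while the effect being sought is smaller than the mismatch itself. With the drift that a 0.1 Hz filter leaves behind, a real difference can easily go undetected. For that question, you would make two identical predecessors the primary requirement and keep five as a sensitivity analysis.

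You, however, are averaging across the whole sequence. All your eligible trials go into just two averages, and the difference between them is a large, robust response. With 64 participants you should have ample precision, and the longer history ensures that each deviant violates a well-established expectation. There is no reason to relabel the trials or to filter more strongly. State the rule and the retained counts in your methods, and go ahead.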